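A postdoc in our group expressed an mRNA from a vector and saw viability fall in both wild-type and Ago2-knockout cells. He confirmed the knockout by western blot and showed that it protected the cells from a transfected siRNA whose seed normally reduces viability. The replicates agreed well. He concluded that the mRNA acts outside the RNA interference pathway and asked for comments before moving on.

Add positive controls that are expressed the same way as the mRNA before drawing that conclusion. Take two or more proven seed-acting shRNAs and a scrambled control through comparable vectors, the same selection and the same assay schedule. Check their expression, then divide each shRNA's viability by that of the scrambled control in the same genotype.

The mRNA's persistence counts against RNAi only when those ratios return to about one in the knockout. If they stay low, the cells still support seed repression, and the claim must shrink to Ago2 being dispensable here. Persistence would not establish RNAi either. The next move would be to delete further Argonautes and rerun the controls, measuring Ago4 because it can rise.

The blot and the siRNA cannot replace this work. Argonautes that do not slice can still repress through a seed, and knocking out Ago2 can protect cells from a transfected duplex while leaving them sensitive to expressed hairpins. Support for this is narrow and findings vary among laboratories, so let the new controls show whether it applies.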